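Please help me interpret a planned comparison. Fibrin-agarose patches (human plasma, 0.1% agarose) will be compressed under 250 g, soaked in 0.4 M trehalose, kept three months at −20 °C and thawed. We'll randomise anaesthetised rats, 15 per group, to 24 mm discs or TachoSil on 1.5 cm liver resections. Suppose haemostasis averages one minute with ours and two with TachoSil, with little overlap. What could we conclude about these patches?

I first ask whether this test is fair to both materials. Timing haemostasis on a cut liver is a familiar way to assess dry sponges and sealant patches, and it relies on the patch covering the wound, staying in place and letting continued bleeding show. A compressed fibrin-agarose sheet is already hydrated, so it may work more through close contact and a ready-made fibrin surface than through absorption. That is still haemostasis. A 24 mm disc leaves roughly 4.5 mm around a 15 mm wound, and a thin, wet sheet is unlikely to hide a minute of bleeding by soaking it up.

Next I wonder about storage. Ice can coarsen a hydrogel, and trehalose protection at −20 °C may be incomplete. But the stored patches are the very ones being tested, so any damage is already included in their one-minute result. It would matter if I claimed that they equal fresh patches, which this comparison doesn't address. It cannot undermine their measured advantage over TachoSil.

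Could TachoSil be handicapped? It carries its own human fibrinogen and thrombin, which work in a rat wound, and liver resection is an established use. It does depend on moistening and pressure, so I would match patch size, compression and inspection times. Handling would have to cost it a full minute quite consistently to explain the result, and nothing described suggests that.

I would conclude that these patches, after trehalose treatment, three months at −20 °C and thawing, stop bleeding about a minute sooner than TachoSil in this rat resection model, roughly halving the time. With 15 randomised animals per group and little overlap, that is convincing evidence of a storable, effective haemostat. Equivalence to fresh patches would need a fresh arm, while late rebleeding, adhesions and performance in larger or coagulopathic wounds remain separate questions.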